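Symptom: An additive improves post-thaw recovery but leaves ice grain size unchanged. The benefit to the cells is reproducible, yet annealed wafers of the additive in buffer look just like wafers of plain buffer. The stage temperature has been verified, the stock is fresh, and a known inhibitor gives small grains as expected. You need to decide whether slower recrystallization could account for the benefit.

The usual response is to reject the mechanism, but that overlooks inhibition that appears only with cells present. Rerun both solutions with and without washed cells, at least in triplicate, using your working dose and cell density. Within each pair, divide the additive's mean largest grain size by its control's. If the ratio with cells falls clearly below both one and the ratio without them, keep the mechanism as a possible contributor. If neither pair shows inhibition, rejection is better justified. How often cells make this difference is unknown, so check each mixture directly.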